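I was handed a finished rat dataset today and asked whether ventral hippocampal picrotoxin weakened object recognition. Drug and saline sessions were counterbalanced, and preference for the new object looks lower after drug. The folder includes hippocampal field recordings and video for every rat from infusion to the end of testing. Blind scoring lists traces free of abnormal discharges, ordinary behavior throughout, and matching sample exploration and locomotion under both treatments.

Ventral picrotoxin would worry me if it had caused seizure activity or cut sampling, which can happen even at published subconvulsive doses and can masquerade as forgetting. That varies between labs, so one's own animals are the necessary check. Here the recordings, behavior and sampling already answer it.

I'll go ahead normally, calculating (novel − familiar)/(novel + familiar), comparing treatments within rats, and testing the treatment-by-object interaction and each object's time. If the difference holds, I'll report impaired object recognition. I see no reason for another dose pilot.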